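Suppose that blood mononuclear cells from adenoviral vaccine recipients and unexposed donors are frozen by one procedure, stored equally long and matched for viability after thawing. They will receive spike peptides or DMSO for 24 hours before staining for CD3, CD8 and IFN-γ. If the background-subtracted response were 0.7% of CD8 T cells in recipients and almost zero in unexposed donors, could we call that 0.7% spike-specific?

Uneven freezing damage comes to mind first, but storage and viability are matched. The weaker point is that one marker assigns identity, with no survey of which cells bear it. A marker can pass every chosen control and still label a population that nobody examined. One mouse line used to delete genes in brown fat looks specific across the obvious organs, yet a broad fluorescent survey reveals activity in a small brain structure, the choroid plexus.

The unexposed donors offer the same incomplete comfort as those organs, because the extra producers appear only alongside a real response. Within 24 hours, IFN-γ from specific T cells recruits mucosal-associated invariant T (MAIT), γδ and NK cells into making it, and they can supply most of the positive events. If MAIT cells formed 5% of the CD8 gate and a tenth responded, a true 0.2% would read as about 0.7%. The result would support a response to vaccination, but might overstate it more than threefold.

To obtain a specific frequency, the bystanders must be excluded by lineage or forestalled by stimulating for only about eight hours. DMSO subtraction misses them because they are not activated in that well, and CD69 gating retains them. For a 24-hour culture, select live CD3+ singlets, discard TCRγδ+ and Vα7.2+CD161-high cells, and then gate CD8 and IFN-γ. Divide by the remaining conventional CD8 cells, and subtract the DMSO value obtained through the same gates.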